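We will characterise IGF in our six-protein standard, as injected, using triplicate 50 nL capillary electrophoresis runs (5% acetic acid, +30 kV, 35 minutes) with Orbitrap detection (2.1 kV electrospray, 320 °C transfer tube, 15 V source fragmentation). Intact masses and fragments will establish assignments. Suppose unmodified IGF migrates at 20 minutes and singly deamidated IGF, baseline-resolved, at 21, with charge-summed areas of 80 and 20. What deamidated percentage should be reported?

The later peak will be assigned by its intact mass increase of 0.984 Da and the matching shift in fragments containing the modified residue. Could the heated source have created that species? Ionisation takes place after separation, so any IGF deamidated in the source would appear at 20 minutes, following the profile of its parent. A baseline-resolved peak at 21 minutes must already have been a distinct species in solution. Its slower migration also fits, because the new carboxyl group is partly ionised in this electrolyte and slightly lowers the net positive charge. About 20 minutes in dilute acetic acid will cause negligible conversion within the capillary.

The two forms differ at one residue and spray from the same electrolyte, so their responses should be similar, and summing charge states accommodates any shift in the charge envelope. We will divide the deamidated area by the combined area for each run and give the mean and standard deviation of the triplicates. Here, 20/(80 + 20) gives **20% singly deamidated IGF in the standard as injected**.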